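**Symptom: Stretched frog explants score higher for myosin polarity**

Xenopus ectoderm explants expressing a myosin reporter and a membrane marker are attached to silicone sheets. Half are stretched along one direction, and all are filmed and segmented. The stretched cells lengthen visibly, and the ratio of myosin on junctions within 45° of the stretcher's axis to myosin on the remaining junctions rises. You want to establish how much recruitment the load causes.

The cells have changed shape, while the scoring bins have stayed fixed to the apparatus. Stretch turns oblique junctions towards the pull, so those already rich in myosin can enter the favoured bin and lift the ratio without getting brighter.

**Remedy**

1. Synchronise recordings to the start of stretch or sham handling, using explants of the same stage. Match reporter dose and imaging.
2. Follow cell elongation, cell orientation and junction angles. Distrust the ratio wherever the groups diverge.
3. In every cell and frame, fit mean junction intensity to I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the stretcher's axis.
4. Take A = √(a² + b²) cell by cell. This step matters most, because pooling a and b lets cells pointing different ways cancel, which again favours the aligned tissue.
5. Test recruitment by comparing A and dA/dt, treating explants from separate embryos as replicates. Compare mean junctional density as well.
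6. Assess alignment on its own using |δ|, where δ = ½·atan2(b, a) is the enriched direction's angle from the stretcher's axis. Plot A·cos2δ too. A gap that appears here but not in A suggests reorientation.
7. Shuffle intensities among each cell's junctions and refit to estimate each group's noise floor, since noise inflates A in dim samples.
8. On junctions parallel to the pull, compare rates of length and intensity change. Load-driven enrichment predicts a faster density gain than in sham explants. Equal density despite lengthening suggests that dilution is being compensated.

**Interpretation**

Give confidence intervals, because similar amplitudes cannot exclude a small response. Findings on stretch-driven recruitment vary between laboratories, so use steps 5, 6 and 8 to check which explanation fits your explants.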